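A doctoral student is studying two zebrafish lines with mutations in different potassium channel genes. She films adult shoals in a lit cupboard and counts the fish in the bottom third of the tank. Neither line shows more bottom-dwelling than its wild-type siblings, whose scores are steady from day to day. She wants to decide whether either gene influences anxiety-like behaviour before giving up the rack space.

**1. Can she conclude that both lines are normal?**

No. A mutant that stays on the bottom in an exposed tank can resemble wild types under cover. Steady controls offer no assurance, since wild types may act alike in either setting. Other mutants crowd near the surface only when enclosed, which her bottom counts could miss. Each line needs testing both ways.

**2. How should she collect and analyse the data?**

She should use one transparent tank at a fixed water depth. For exposure, it stands uncovered on a table in the centre of the room with a wide view. Ceiling light of about 400 lux and a light panel 40 cm behind it are suitable. For enclosure, black panels cover and surround it, with constant overhead light inside, matched in brightness where possible.

She chooses shoal numbers from pilot variance and uses fresh shoals or counterbalances the order. Each shoal of ten acclimatises for five minutes and is filmed from the side for ten. She then averages its proportions in the top, middle and bottom thirds.

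With shoals as replicates, she estimates D = mutant mean − wild-type mean in each setting and tests the interaction, D(exposed) − D(enclosed). She reports a negative only if both settings' intervals exclude a meaningful effect, and she names the conditions.

**3. How should she check and interpret a difference?**

She can watch whether depth in home tanks changes between exposed and covered positions, and add a single-fish novel tank test. She should confirm hits with an independent allele and exclude weakness with a swimming endurance test. Surface-dwelling has no established meaning, so she should not call it low anxiety.

Shelter is a plausible cause of masking, but lighting and background may contribute. The evidence comes from one laboratory and one gene family, so only her own comparison can show whether these lines are affected.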